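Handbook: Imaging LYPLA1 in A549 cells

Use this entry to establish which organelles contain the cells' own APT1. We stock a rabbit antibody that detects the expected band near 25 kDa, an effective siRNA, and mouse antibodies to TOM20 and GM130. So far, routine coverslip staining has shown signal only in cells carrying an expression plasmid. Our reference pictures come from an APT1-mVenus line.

1. Fix control and siRNA-treated cells in 3% paraformaldehyde (20 minutes, 37°C). Depletion tests specificity, while plasmid staining cannot establish sensitivity.
2. Quench leftover aldehyde with 50 mM ammonium chloride for 10 minutes, with three PBS washes before and after.
3. In place of permeabilization, give 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, then 5 minutes submerged at 95°C. This step matters most, because mild detergent apparently leaves the epitope concealed.
4. Cool, and clear the SDS with at least three PBS washes.
5. Limit background with 0.5% BSA overnight at 4°C. Apply primary and secondary antibodies for 30 minutes apiece, washing three times after each.
6. Include TOM20 and GM130 to identify organelles and confirm they survived. Anticipate predominantly mitochondrial APT1. Set the mVenus pictures aside, as bulky tags seem to redirect it to the Golgi and plasma membrane.
7. Because experience differs among labs, run duplicates with 0.1% Triton for 5 minutes. Adopt whichever treatment gives signal that the siRNA removes.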